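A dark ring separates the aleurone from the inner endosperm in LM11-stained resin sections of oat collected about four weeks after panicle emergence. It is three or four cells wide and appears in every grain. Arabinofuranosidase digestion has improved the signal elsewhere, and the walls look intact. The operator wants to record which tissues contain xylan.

The ring probably contains xylan hidden by acetyl groups, which arabinofuranosidase cannot release. Take fresh sections through 2 M urea for 30 minutes, a PBS wash and then NaOH. A trial condition is 0.1 M for 30–60 minutes at room temperature; adjust it until the ring's signal plateaus without section loss. Restore neutral pH, block and stain again. Expect strong labeling, and verify it against an adjacent enzyme-treated section at equal exposure. Record distribution from the alkali-treated slide. The result is qualitative and does not prove acetylation.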